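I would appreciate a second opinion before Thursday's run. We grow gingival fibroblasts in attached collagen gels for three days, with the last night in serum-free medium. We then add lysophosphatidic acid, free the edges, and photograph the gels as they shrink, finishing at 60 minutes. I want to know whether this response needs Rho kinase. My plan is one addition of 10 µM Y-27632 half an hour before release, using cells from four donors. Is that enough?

Yes, a single pretreatment suits this question. Separate early and delayed additions matter when a drug goes in at casting and contraction emerges days later, as in fibroblast–monocyte cultures. Over such a lag, the signals involved or the drug's effectiveness may change. Your gels are three days old, but only ninety minutes pass between dosing and the final photograph, and you trigger the response yourself.

Prepare triplicates for each donor with vehicle alone, inhibitor alone, vehicle plus lysophosphatidic acid, and inhibitor plus lysophosphatidic acid. Pretreat for thirty minutes as planned and leave the drug in. Release every gel the same way, and image each at the same intervals after its own release.

Calculate 100 × (area before release − area at 60 minutes) / area before release. Average the triplicates and make paired comparisons across donors, using the unstimulated gels to account for recoil on release. Check viability too. A smaller stimulated response in healthy cells supports a role for Rho kinase, subject to the usual limits of inhibitor selectivity.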